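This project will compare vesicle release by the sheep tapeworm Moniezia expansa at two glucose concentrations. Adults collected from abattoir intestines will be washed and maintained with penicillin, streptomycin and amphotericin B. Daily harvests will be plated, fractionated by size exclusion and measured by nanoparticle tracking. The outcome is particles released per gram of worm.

**Sample eligibility.** A harvest will enter the analysis only if its own mycoplasma PCR and agar plate are negative. Mycoplasma can withstand washing and the listed drugs, evade plating and endotoxin assays, and elute with vesicles, so bacterial growth could masquerade as a glucose effect. Both groups will therefore also receive ciprofloxacin, at 10 µg/mL during washing and 5 µg/mL throughout culture, renewed daily. Because these doses are borrowed from roundworms, a pilot will first assess mycoplasma, motility and vesicle activity in tapeworms kept with and without the drug.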